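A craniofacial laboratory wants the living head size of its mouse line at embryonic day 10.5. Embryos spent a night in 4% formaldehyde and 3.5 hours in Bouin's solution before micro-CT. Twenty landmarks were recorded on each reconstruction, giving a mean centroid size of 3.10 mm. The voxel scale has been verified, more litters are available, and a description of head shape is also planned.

Divide the measured size by the fraction that this particular fixation leaves. The reason follows from what happens to the landmarks.

Centroid size is C = √(Σd²), where each d is a landmark's distance from the centroid. If fixation multiplies every distance by r, an accurate scanner records √(Σr²d²) = rC. Hence fresh size equals measured size divided by r. Since r is already linear, no cube root enters. Since every head shares the bias, averaging cannot remove it.

Bouin's can take away slightly more than a quarter, probably by dehydration, and the working value is r = 0.735. Here 3.10/0.735 is about 4.2 mm, and all three numbers should be reported. Assuming a conventional 15% loss would give only 3.6 mm. Adding back 26.5% gives 3.9 mm, which also falls short because it applies the percentage to the shrunken head.

The derivation assumes similar contraction along every axis. The factor itself has limited, two-dimensional support, findings elsewhere are mixed, and it should not be carried over to ossified skulls. Use the spare litters to find r locally:

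1. Divide each litter among candidate fixatives and count tail somites.
2. Photograph every embryo submerged in the same position when fresh, after fixation and after scanning.
3. Place identical landmarks and divide each step's mean centroid size by the fresh mean.
4. Superimpose the landmarks, regress out somite stage, and find each embryo's Procrustes distance from its fresh configuration.
5. Reposition and remeasure about ten embryos on separate days to see whether the changes exceed error, remembering that an altered resting pose can mimic distortion.

Step 4 is needed because a single multiplier cannot repair proportions. Formaldehyde–glutaraldehyde mixtures lose only around 2–8% in size, yet heads in a 1% glutaraldehyde mixture can deform markedly when scanned in air. For shape, start with 4% formaldehyde plus 5% glutaraldehyde overnight and an hour in iodinated contrast agent.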